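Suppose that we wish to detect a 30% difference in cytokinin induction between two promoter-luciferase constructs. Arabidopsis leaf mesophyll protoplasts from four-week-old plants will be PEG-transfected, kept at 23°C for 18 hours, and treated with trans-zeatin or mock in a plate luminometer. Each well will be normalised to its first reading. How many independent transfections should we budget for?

Replication depends on effect size, and this effect is measured against an uninduced state left running for a long time. Uninduced systems are seldom idle, and their output can consume much of an assay's range. A light-controlled RNA editor, for instance, activates its reporter in darkness because its abundant enzyme works without being recruited.

Here the counterpart of darkness is the hormone-free rest. With background B and induced signal S, fold induction is 1 + S/B. If luciferase builds up, both constructs approach one and may be judged equivalent. Dividing by the first reading cannot restore the contrast.

Settle the timing before the sample size. In suspension-derived protoplasts, an overnight rest raises background and can conceal most induction, probably through stored luciferase, while endogenous genes still respond. For leaf cells this remains a suspicion, so pilot rests of 4, 6, 8 and 18 hours, with four wells per condition and several transfections. Take 6 hours as the provisional choice, adding 200 µM luciferin then and 1 µM trans-zeatin an hour later. Keep whichever rest best separates treated from mock relative to noise, and calculate replication from the variation between transfections at that time.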